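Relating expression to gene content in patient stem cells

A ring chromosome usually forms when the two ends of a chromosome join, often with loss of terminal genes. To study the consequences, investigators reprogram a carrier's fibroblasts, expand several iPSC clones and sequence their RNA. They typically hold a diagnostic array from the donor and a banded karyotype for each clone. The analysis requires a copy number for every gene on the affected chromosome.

That number must be measured in each clone at the passage studied. Exchange between sister chromatids can produce dicentric or interlocked rings, which may lose segments, gain them or disappear. This can happen within a few passages, even when the fibroblasts are stable. Banding reveals little of a ring's content, so a ring in every metaphase is compatible with extensive new deletions.

1. Split one early harvest of each clone between DNA and RNA extraction.
2. Analyse the DNA on a SNP copy-number array alongside the donor profile.
3. Calculate mean copy number from each segment's log2 ratio L as C = 2 × 2^L, calibrating noise and compression on known regions.
4. Give integer labels only to segments that fit them. Exclude intermediate segments or model them continuously, and record gains separately.
5. Look for isodisomy, seen as two copies without heterozygosity along the chromosome, and for trisomies elsewhere.
6. Compare with metaphase counts, preferring the matched array for bulk dosage.

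No general failure rate is known. Some rings persist for dozens of passages, and donor breakpoints are usable once matched DNA confirms them.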